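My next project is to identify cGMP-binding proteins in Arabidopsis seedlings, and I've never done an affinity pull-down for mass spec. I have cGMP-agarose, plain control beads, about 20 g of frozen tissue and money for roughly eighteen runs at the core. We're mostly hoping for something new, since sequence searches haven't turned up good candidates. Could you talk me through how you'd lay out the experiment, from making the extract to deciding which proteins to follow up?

I'd build the experiment around competition with free cGMP, because plain beads won't control for general nucleotide binders. Use four independent extracts, ideally from separate harvests, each split four ways: cGMP-agarose alone, with 1 mM free cGMP, with 1 mM 5'-GMP, and plain beads. That takes sixteen runs, leaving two for a pilot with and without cGMP.

Grind about 4 g per extract in liquid nitrogen and add 8 mL of cold 50 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2, 10% glycerol, 1 mM DTT and 0.5% NP-40, with protease and phosphatase inhibitors, 0.5 mM IBMX and 2% PVPP. Clear at 20,000 g and desalt to remove endogenous nucleotides.

Preincubate 2 to 5 mg of protein with competitor for 30 minutes, then rotate with 30 µL of beads for two hours at 4 °C. Wash four times quickly, finishing without detergent, and submit for on-bead digestion and label-free quantification. Spike a little commercial PKG into the pilot to prove that capture and competition work.

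Prioritize proteins seen in at least three replicates, enriched over plain beads and reduced about fourfold by cGMP but little by GMP, regardless of annotation. Express the best five to ten and test direct binding against cAMP and GTP, since some will merely be partners of the real binder.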